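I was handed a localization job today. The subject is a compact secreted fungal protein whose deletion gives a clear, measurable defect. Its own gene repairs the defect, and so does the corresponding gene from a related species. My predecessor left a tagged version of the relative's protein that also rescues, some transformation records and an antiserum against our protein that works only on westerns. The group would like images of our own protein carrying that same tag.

My first impulse is to swap the coding region and make plenty of lines. But what do I actually know? The two proteins do the same job, and one of them puts up with a tag. Ours could have a more tightly packed terminus, different surface charges or different processing. I could get no activity at all, however many lines I make. I know of no identity cutoff that would reassure me, and the evidence is too slight to give odds.

The tag will stay on the mature protein, so the worry applies. Putting it on a removable prodomain would be less risky, but then I would not be following the mature protein.

I'll look for important residues near the insertion, then build three versions together: the requested one, one with a shorter tag and one tagged elsewhere. All count as untested. Above all, I'll keep the inherited fusion strain alive. There is nothing inherently better about the relative's protein, but this particular fusion works.

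The records should give me p, the fraction of untagged lines that rescued. I need ln(0.05)/ln(1 − p) lines per construct, rounded up, for a 95% chance of at least one rescuer at equal activity. If p is a third, that means eight.

I'll measure the phenotype beside wild type, mutant and untagged complement, and blot for secretion and size. Rescue earns a construct more lines. Several lines secreting intact protein without rescue send me back to cloning. I mustn't let an attractive image change that decision, since dead protein can end up exactly where it belongs.

If none of ours works, I'll image the relative's fusion and plainly call it a surrogate. Either way, the antiserum gives me an independent check. I'll fractionate wild type and blot for the untagged protein, with compartment markers and a cytosolic control for burst cells.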